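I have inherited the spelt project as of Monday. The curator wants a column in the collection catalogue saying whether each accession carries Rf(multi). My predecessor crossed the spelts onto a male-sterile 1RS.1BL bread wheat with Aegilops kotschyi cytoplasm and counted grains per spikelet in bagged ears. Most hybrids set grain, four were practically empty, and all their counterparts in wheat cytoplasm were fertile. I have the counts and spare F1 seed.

It is tempting to type "absent" four times, but what do those empty ears establish? The fertile counterparts tell me that the trouble involves the cytoplasm. They cannot tell me that the spelt's 1BS is responsible. In wheat, an almost barren testcross can give normally restored offspring after one backcross, still with one copy of that arm. Nobody knows why, though genetic background is plausible, and half of each hybrid's genome is spelt. I will write "pending" and judge the next generation.

So I need to sow the spare seed and put pollen from the 1RS.1BL maintainer on the F1 ears. With the F1 as mother I keep the cytoplasm, and the maintainer brings no 1BS to confuse matters.

Roughly half the seedlings should be 1B + 1RS.1BL. I will find them with markers, or by banding if our markers behave badly in spelt. Beside them I want the sterile tester, wheat-cytoplasm controls and plants with one dose of a known restorer. Then I bag the ears before flowering and work out grains per spikelet, plant by plant.

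What counts as recovery? One dose usually gives around 2 grains per spikelet, against about 3 for full fertility, so the single-dose plants are my yardstick. A family that matches them gets "present". One that stays barren needs more backcrosses and a second tester before I enter "nonrestoring".

Could I save labour by growing the few selfed grains? No, because pollen lacking the restorer tends to lose out in this cytoplasm, and an F2 ratio would mislead me.

Recovery is my best guess, but it is documented in only a little material, and I cannot assume that these spelts will follow. My own backcrosses will tell me. I will also note in the catalogue that anyone planning a particular hybrid should test that very cross.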